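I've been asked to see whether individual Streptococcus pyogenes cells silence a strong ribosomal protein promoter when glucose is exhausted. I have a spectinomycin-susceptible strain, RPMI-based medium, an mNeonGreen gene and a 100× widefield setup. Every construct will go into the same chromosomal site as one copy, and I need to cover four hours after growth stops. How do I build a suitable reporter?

Position effects won't confuse the comparisons, because all the strains share one locus.

The awkward part is that old reporter must clear from cells that have stopped dividing, while enough accumulates beforehand to image. Whatever clears it also drains it during growth, and a decay rate is an unreliable forecast of what will be left. My E. coli reflex would be ASV. In S. pyogenes that leaves single-copy mNeonGreen practically invisible, through no known mechanism, so I'd have no starting signal and might wrongly call the promoter inactive.

I'll use LDD, even though I learned it as the stable control. Here it keeps cells visible and loses around half its fluorescence in three hours once translation is blocked, which fits my window. I'll put that ending on the species' own full ssrA tag after codon-optimized mNeonGreen, and make untagged and promoterless partners. After confirming visibility at about 300 ms, I'll calibrate decay with 100 µg/mL spectinomycin against water. Then I'll sample in growth, at arrest and hourly. Decay may differ in starved cells, so I'll repeat the block at arrest and compare distributions before claiming that any bright cells are still expressing.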